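Infecting immunodeficient mice is meant to reveal whether a Borrelia gene matters only against adaptive immunity. At the usual dose, a poor coloniser can equal its parent, probably because bacterial numbers level off. A tenfold lower dose can expose a large defect. Success under easy conditions says little about capacity.

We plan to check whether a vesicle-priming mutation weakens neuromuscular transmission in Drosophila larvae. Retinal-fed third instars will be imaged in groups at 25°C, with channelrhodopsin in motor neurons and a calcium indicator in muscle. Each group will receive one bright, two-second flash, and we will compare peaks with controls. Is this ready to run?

One strong stimulus is again being used to certify a system. The flash resembles the large dose and the peak the bacterial burden, so impaired release could be passed as normal. In C. elegans, priming mutants can peak normally, probably through heightened muscle excitability, yet fatigue early. The remedy there is to lengthen the stimulus rather than reduce it. Flies may differ, so pilot this first.

1. Include a known priming or loading mutant with electrically confirmed poor release.
2. Record a baseline and about two minutes of stimulation.
3. Subtract the light offset and divide each trace by its peak.
4. Check whether the known mutant declines earlier. If so, fix a window suited to larvae and score that decline.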